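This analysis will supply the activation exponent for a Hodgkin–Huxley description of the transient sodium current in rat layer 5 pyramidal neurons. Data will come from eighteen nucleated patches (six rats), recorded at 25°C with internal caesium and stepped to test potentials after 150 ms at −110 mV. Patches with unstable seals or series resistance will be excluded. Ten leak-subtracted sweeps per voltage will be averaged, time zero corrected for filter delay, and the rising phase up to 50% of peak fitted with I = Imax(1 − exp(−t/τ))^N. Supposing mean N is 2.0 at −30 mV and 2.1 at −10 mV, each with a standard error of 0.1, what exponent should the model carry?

My first thought is that the classical exponent is three, so I want to know whether this procedure could make a true three look like two. The fitted N mostly reflects the curvature at the foot of the current, so I need something that substantially shortens that foot.

Inactivation is one candidate, because the fitted equation omits it. Early in the rise, though, multiplying by a slowly falling h mainly changes the apparent amplitude and time constant, leaving the initial power of time intact. Stopping at half of peak keeps the fit largely in that region. I could imagine a bias of roughly a few tenths, but hardly a whole unit.

Timing is another candidate, since placing time zero too late lowers N. Getting from three to two would take an overcorrection of very roughly a quarter to a third of the activation time constant, probably tens of microseconds or more. That is a large mistake for a known filter delay, and any uncorrected patch charging would push N upwards. A fixed timing error should also matter more at −10 mV, where activation is faster, yet the two estimates agree.

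I also wonder about the starting state. Partly activated gates would shorten the delay, but after 150 ms at −110 mV their activation should be negligible. If real channels occupy deeper closed states there, the delay would be longer than from rest. That could limit how precisely a simple model describes other holding potentials, but it cannot be hiding a third gate.

I would give the model an exponent of 2, using m²h. Both estimates are within one standard error of two and far from three. I would derive the activation time constants with N fixed at two and inactivation included, and take steady-state m as the square root of the inactivation-corrected, normalized conductance.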